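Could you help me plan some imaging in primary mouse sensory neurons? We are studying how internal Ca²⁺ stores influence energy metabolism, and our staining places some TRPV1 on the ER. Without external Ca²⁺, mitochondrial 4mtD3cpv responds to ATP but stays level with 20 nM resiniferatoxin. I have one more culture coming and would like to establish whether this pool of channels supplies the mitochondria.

Use that culture for mito-R-GECO1. A slow store leak can leave matrix Ca²⁺ below what 4mtD3cpv resolves, and passing the ATP test does not exclude this.

Keep the bath Ca²⁺-free and find an effective resiniferatoxin dose with an ER sensor in sister dishes, going to 10 µM if necessary. Measure brightening relative to baseline and vehicle immediately after addition, since the direction can flip by 30 minutes.

I am extrapolating from a cardiac cell line, so include TRPV1 antagonist and matrix pH controls before trusting the result in neurons.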